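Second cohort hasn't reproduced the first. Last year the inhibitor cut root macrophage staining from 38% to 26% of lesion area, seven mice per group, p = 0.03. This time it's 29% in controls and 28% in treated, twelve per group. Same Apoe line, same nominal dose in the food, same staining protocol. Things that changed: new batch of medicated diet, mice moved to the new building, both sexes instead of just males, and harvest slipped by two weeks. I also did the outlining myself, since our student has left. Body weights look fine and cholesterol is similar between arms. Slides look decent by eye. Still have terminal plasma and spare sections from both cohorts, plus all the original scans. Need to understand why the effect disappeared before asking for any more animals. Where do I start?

Start by remeasuring both cohorts' original scans yourself, blinded and shuffled, with one outlining rule. Your controls fell from 38% to 29%, almost to last year's treated value, so the measurement or the lesions themselves may have changed. Including more necrotic core in the outline would lower the percentage, for example. If the first effect vanishes on rescoring, there may be nothing further to explain.

If it survives, work through these:

1. The first estimate may have been inflated by chance, which is my leading suspicion. With seven per group and p = 0.03, the 12-point reduction has a 95% confidence interval of roughly 1 to 23. Calculate the new interval and test the treatment by cohort interaction, because the results may be statistically compatible.

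2. The new diet may have delivered less drug. Measure inhibitor in both cohorts' plasma, ideally by LC-MS, and in any remaining pellets. Normal weights don't establish exposure. Allow for bleed time and longer storage of the old samples, and add a target engagement marker if available. Low exposure calls for a verified diet batch before any repeat.

3. Sex and lesion stage may have shifted the baseline. Females often develop larger root lesions, and older plaques tend to be proportionally poorer in macrophages. Compare males with males, and plot absolute macrophage area against lesion area. These small subgroups can only provide clues.

4. Staining may have drifted despite the same protocol. Restain spare sections from both cohorts together at matched root levels, which also gives you the cleanest final comparison.

5. If your marker is Mac-2 (galectin-3), it could be hiding a reduction. It labels a smaller share of macrophages as plaques advance, and some treatments raise that share, so controls may be undercounted most. Two extra weeks may not be enough to matter, but you can check by co-staining for CD68 in the same run. Use CD68 for total content, and compare the fraction of CD68-positive cells carrying Mac-2 between arms and cohorts.

The building move is hard to test retrospectively, so just check the health reports. Arrange the plasma assay now so it runs while you rescore.

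Request more animals if you find poor exposure or a credible sex or stage hypothesis, and power for a smaller effect, perhaps 5 to 6 points. If exposure and measurement hold up, report both cohorts together and conclude that any effect is probably smaller than it first appeared.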